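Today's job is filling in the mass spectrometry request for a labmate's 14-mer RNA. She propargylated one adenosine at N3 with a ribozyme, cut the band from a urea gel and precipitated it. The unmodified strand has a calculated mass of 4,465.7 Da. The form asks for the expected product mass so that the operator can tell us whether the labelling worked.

I will enter 4,493.7 Da, a gain of 28. Crude product would read +38, but during gel purification the ring opens to a formamide (+56) and goes on to lose its formyl group. Propargyl appears to convert fully, unlike methyl or allyl. Because that route is inferred, I will list +38 and +56 as secondary targets. The remaining aminoimidazole should still click, so I will confirm it with a biotin azide gel shift. I will not rely on a digest's 260 nm trace, where it is easily overlooked.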